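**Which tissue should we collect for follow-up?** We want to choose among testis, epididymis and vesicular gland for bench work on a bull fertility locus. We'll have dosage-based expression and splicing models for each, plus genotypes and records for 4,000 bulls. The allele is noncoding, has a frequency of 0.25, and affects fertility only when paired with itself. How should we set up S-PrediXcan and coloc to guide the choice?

**Best answer:** You're linking two responses that may have different shapes, one gradual and one all-or-none. Treating both as gradual for consistency's sake sacrifices evidence for the second. Here that is fertility, which would lose about 60% of its chi-square signal under additive coding, perhaps making all three tissues look uninformative.

Keep your dosage models, but pair them with recessive GWAS statistics. The match is approximate, yet both can point to the same haplotype. Run mixed models with 0/1/2, 1/0/0 and 0/0/1 codings. Take the better recessive P value per variant, flipping the effect for 1/0/0, and confirm that the peak exceeds the additive one. Then give those unthresholded statistics to both tools in every tissue. Prioritise tissues with a significant gene and PP.H4 above 0.8, without treating the rest as excluded.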